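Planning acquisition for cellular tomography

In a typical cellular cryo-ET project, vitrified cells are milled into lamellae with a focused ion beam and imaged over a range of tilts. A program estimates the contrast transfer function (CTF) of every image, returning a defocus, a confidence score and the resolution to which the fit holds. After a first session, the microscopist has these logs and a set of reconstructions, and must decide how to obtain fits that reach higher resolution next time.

These numbers come from matching a model to the Thon rings in an image's power spectrum. Every layer of the specimen contributes rings at its own defocus. In a deep specimen the contributions fall out of step at high spatial frequency, and additional electrons cannot bring them back into register.

This plausibly explains why the obvious remedy, a longer exposure, falls short. Across approximately 1–9 e⁻/Å², untilted lamella images earn higher scores with increasing dose, yet their fits end at much the same resolution. The endpoint tracks local thickness, making thinner milling the change to try.

Begin by selecting from every series the view in which the beam is perpendicular to the lamella. Tabulate its score and fitted resolution separately. Next, measure the thickness at that site in the tomogram and graph fitted resolution against it. Read off the thickness that delivers the required resolution, and either mill to that value or choose thinner regions. For averaging, a ceiling near 180 nm is a reasonable first choice, although it marks no proven CTF boundary. Finally, verify that the new specimens really are thinner and that their fits reach further. Any comparison of doses must use equally thick areas, and a rise in score alone does not show finer resolution.

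The tilt increment can then be set by the needs of alignment and averaging. A ±60° series contains n = 120/increment + 1 images, which share the total dose. With 120–130 e⁻/Å² available, 3° is a good default. Smaller steps ease patch tracking and might suit smaller targets, but leave less signal per image for per-particle refinement. Steps of 5° or more impair ribosome template matching.

This guidance rests on narrow, correlational evidence from energy-filtered 300 kV imaging, so estimate the benefit from your own graph. Do not assume that dose is equally unimportant at high tilt, in thin purified samples or below 1 e⁻/Å².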